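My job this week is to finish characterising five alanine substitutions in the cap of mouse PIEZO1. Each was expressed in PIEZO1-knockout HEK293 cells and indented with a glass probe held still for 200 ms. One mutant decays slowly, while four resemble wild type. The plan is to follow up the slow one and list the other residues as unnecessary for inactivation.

The four negatives worry me most. A stationary probe fixes displacement, but force falls as the cell relaxes. Channels probably deactivate as it falls, so even a badly impaired mutant could decay normally. More cells would not remove that bias.

I will put all five and wild type through cell-attached pressure clamp, in a high-potassium bath at −60 mV. I will apply 500 ms suction steps in 5 mmHg increments to −80 mmHg, each preceded by one second at +5 mmHg, allowing ten seconds for recovery. Then I will average peak divided by end-of-step current over three near-saturating pressures. Roughly 5 is normal and 2 suggests impairment, but the statistical comparison is with my own wild type.

Patches adapt too, so I also need availability: the peak at −60 mmHg immediately after 500 ms at −20 mmHg, divided by the rested peak. A raised ratio suggests weaker inactivation. I will call a mutant normal only if both measures match wild type. Findings vary between labs, so I will check both stimuli on a known impaired mutant.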